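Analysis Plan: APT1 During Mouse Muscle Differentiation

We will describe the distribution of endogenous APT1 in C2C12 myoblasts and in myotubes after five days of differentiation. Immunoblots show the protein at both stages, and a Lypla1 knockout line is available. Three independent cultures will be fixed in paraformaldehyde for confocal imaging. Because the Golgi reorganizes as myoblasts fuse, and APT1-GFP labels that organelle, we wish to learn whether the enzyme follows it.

Sample preparation will determine whether there is any real signal to analyze. Routine permeabilization can fail to expose endogenous APT1, so quenched coverslips will instead undergo denaturing retrieval. They will spend 30 minutes in pH 9.0 buffer containing 5% SDS, 10 mM Tris base and 1 mM EDTA, then 5 minutes immersed at 95°C. Cooling, three PBS washes and overnight blocking in 0.5% BSA will precede staining.

The primary outcome will be overlap with TOM20, with GM130 overlap secondary. Native APT1 is chiefly mitochondrial in the human cells where it has been validated, and Golgi accumulation seems to result from fluorescent tagging. Resemblance to APT1-GFP will therefore play no part in judging image quality.

Other groups' findings are inconsistent, and mouse muscle may behave differently. At each stage, we will first stain wild-type and knockout cells after either retrieval or 5 minutes of 0.1% Triton, accepting only signal absent from the knockout. We will also record myotube detachment and marker preservation. Weak cytosolic staining will be treated as inconclusive because soluble protein may be extracted.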